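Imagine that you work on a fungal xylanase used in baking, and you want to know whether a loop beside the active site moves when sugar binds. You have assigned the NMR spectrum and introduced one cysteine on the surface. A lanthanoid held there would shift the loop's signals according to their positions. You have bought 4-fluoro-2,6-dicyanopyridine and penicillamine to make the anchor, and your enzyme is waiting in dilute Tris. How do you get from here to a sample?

Most of you would attach the pyridine, add perhaps ten millimolar penicillamine and go home. Related ligations would encourage you. Here, though, you would probably come back to an unfinished anchor. Two nitriles need to react, and they are sluggish. With dilute cysteine, for instance, a whole night without salt converts essentially neither, and salt only gets you the first. So remember two numbers: half-molar aminothiol and 300 millimolar sodium chloride. You need both.

Let's walk through it. Make sure your cysteine is highly exposed, reduce it, and take the reductant away. Give 50 micromolar enzyme 250 micromolar pyridine reagent overnight, at pH 7.5 and 25 degrees Celsius. Clear the excess by moving into 50 millimolar Tris-HCl, pH 7.5, with 300 millimolar sodium chloride. Your old buffer won't supply that salt for you.

Now make the mixture that counts. You want final concentrations of 50 micromolar enzyme, 0.5 molar penicillamine, 300 millimolar salt, 50 millimolar Tris and 10 millimolar TCEP, which keeps the thiols reduced. Set the pH to 7.5 and allow thirty minutes at 25 degrees.

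Did it work? Ask the mass spectrometer. The pyridine adds 127 daltons and each penicillamine adds 132, so you want 391 altogether. If you see 259, you will be tempted to blame air or wait another night. Check your two numbers first. I should say that the evidence on salt is limited, and your enzyme may respond more or less strongly. If it dislikes this mixture, track conversion over time at several levels of salt and penicillamine.

Switch to low-salt NMR buffer only when conversion is complete. Add 5400 per molar per centimetre to your extinction coefficient at 280 nanometres, or 6850 had you used cysteine, because otherwise you will count tag absorbance as protein. Then add about 0.6 lanthanoid ions per tag. Go far beyond that, and you risk broad lines and a cloudy tube.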